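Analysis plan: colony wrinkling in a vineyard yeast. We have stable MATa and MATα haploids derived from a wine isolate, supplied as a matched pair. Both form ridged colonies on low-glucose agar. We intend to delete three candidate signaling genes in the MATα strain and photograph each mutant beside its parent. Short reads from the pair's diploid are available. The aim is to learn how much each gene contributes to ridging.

We will verify the parent before deleting anything, because a parental control cannot expose a background mutation that matters mainly in the knockout. In laboratory Σ1278b, MLY40α carries a RIM15 nonsense allele absent from its partner MLY41a. It barely alters colonies alone, yet makes the weak effects of tpk2Δ and mga1Δ look large. Our strains may have nothing comparable, so we will check.

1. Sequence RIM15 in both haploids. Search the diploid reads for stops and frameshifts, particularly heterozygous ones, which mark differences between the partners.
2. Build deletions in a verified RIM15⁺ parent, repairing it first if necessary.
3. Grow mutants beside controls of the same lineage, ploidy and mating type on yeast extract and peptone agar with 0.5% glucose. Score blind on day six.
4. If a deletion's effect differs between mating types, cross the RIM15⁺ knockout to a differently marked rim15Δ. Compare all four genotypes within each mating type, since mating type can affect complexity independently.

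A double-mutant loss exceeding the summed single losses will count as approximate evidence of synergy.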